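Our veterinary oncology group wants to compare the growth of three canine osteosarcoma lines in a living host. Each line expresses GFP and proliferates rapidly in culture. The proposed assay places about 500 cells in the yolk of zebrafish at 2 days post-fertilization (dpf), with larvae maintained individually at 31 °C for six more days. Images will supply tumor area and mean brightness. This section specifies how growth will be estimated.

Pilot every line at two injection sites, and image daily before committing to a growth statistic. Yolk burden can climb, remain level, or fall, even for cells that grow readily elsewhere. One final yolk measurement cannot distinguish a slow line from one that dislikes the site or one that grew and was then lost.

Mouse B16 melanoma illustrates the last possibility. It can reach roughly one and a half to two and a half times its initial burden in three days, depending on culture history, before falling sharply at 5 to 6 dpf. Findings vary among laboratories, so we will determine each canine curve directly and will not presume a peak.

1. We will culture the lines alike and divide each suspension between yolk and perivitelline injections, all at 31 °C.
2. Each larva will be imaged on injection day and every 24 hours at fixed settings. Plots will show both larval age and time since injection.
3. Burden B will equal projected area × mean intensity, summed over primary and secondary sites. After verifying proportionality to known injected cell numbers, we will plot 100 × B(t)/B(0).
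4. The pilot will determine the site and any peak day for the main experiment. Peaked curves will yield net growth, B(peak)/B(0), and persistence, B(final)/B(peak), because one fitted rate would blend division with loss. Other curves will yield B(final)/B(0).
5. If burden drops, we will compare vehicle with dexamethasone at a dose tolerated in the pilot. This prevents the B16 drop, which points toward host immunity, but rescue would identify no cell type and would not demonstrate T-cell rejection in such young fish. If loss continues, we will check drug effectiveness, larval health, and reporter loss.
6. Distant foci will be counted separately, as dissemination can continue during regression. If vessel exit needs testing, we will inject pericardially and measure extravasated area divided by total tail tumor area at 12 hours.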